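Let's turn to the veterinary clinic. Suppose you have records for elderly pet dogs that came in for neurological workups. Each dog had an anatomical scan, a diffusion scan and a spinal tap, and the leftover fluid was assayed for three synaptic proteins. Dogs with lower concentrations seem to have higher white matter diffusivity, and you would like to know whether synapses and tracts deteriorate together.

Most of you would first threshold on anisotropy and adjust for white matter volume. A misleading slope can survive both, because a dog with roomy ventricles may have diluted proteins and also extra fluid in its voxels, raising diffusivity.

So regress ventricular volume on intracranial volume, standardize the residual, and add it to your model, one protein at a time, in the same dogs. Compare the slopes and their intervals. If a slope holds, it is independent of ventricular size. If it collapses, you cannot disentangle it from enlargement, although real degeneration may still contribute.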